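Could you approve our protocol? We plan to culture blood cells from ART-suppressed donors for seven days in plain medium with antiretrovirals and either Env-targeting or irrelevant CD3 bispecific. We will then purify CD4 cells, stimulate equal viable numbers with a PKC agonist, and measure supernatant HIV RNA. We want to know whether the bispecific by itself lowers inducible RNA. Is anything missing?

Nonspecific CD3 engagement is the obvious concern, but your irrelevant bispecific accounts for it.

With two treated arms, I also ask whether something common to both could drain the signal beforehand, leaving a real effect nowhere to show. In shock-and-kill assays, PKC agonist pretreatment alone lowers the later RNA response in some donors, which is why those need vehicle and agonist-only arms.

That requires an earlier stimulation, though. Your cells first meet the agonist at readout, so there is no first shock to blunt a second. Go ahead with your two arms in replicate, and calculate each donor's percentage reduction from the medians as 100 × (1 − active/control).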